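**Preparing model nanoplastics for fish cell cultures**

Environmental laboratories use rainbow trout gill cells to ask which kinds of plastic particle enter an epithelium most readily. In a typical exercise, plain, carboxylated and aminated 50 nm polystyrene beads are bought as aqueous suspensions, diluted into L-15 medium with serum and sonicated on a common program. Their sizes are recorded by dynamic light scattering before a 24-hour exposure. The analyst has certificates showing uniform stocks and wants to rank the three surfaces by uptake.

The telling detail is that these beads arrive already dispersed. Sonication has little to separate, and in serum-containing medium it can create aggregates of aminated beads while leaving plain and carboxylated beads well dispersed. Because aggregation changes delivered dose and uptake, a common program can distort the ranking.

Aminated beads also lose most of their zeta potential in such media, which makes the clumping look inevitable. However, nearly neutral beads can remain mostly single at first when simply vortexed. An unsonicated sample is therefore needed before the medium can be held responsible.

1. Measure each stock in water. A polydispersity index (PDI) below about 0.08 indicates little existing aggregation.
2. Dilute each stock into the actual exposure medium and divide it. Vortex one aliquot and sonicate the other. Measure both at once, with a medium blank to show the serum's own signal. This is the decisive step.
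3. Omit sonication wherever it alone produces broadening or larger peaks. Where both aliquots are poor, investigate the medium, bead concentration and stock.
4. Select the gentlest procedure that reproducibly gives one main peak near the bead diameter and a PDI of about 0.2 or less. For aminated beads, begin with vortexing. A fair comparison requires matching dispersions, even when the procedures differ.
5. Check by electron microscopy that single beads predominate, with only occasional pairs or triplets. Scattering by small particles rises roughly as diameter to the sixth power, so it overstates rare clusters.
6. Measure again after the full exposure at the culture temperature. Vortexed aminated beads can become markedly polydisperse within a day, so prepare them just before use and interpret late uptake accordingly.

The supporting evidence is limited to a narrow set of conditions, and the mechanism is unknown. Step 2 must establish whether the effect occurs in L-15. Powders and stocks that have already aggregated may still require sonication.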